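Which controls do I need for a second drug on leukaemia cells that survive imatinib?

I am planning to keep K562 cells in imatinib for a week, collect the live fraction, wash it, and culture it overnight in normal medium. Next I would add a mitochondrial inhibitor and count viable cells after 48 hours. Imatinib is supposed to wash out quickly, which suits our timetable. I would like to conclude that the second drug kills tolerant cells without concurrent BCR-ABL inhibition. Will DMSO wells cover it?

You also need to measure BCR-ABL phosphorylation during the assay. DMSO wells share the treated wells' imatinib history, so they cannot reveal whether the kinase is still suppressed in both.

In ALK1903 lung cancer persisters, ALK phosphorylation stays low a day after alectinib removal and returns by about two weeks. That might reflect retained drug or the persister state itself, so rapid clearance does not settle the matter. Recovery in your cells has to be measured.

1. When you plate the washed survivors, include enough spare DMSO wells for two harvests. Maintain untreated parental cells and survivors in imatinib alongside them, to show what active and inhibited BCR-ABL look like.

2. At the moment you add the mitochondrial inhibitor, lyse all three populations in cold buffer with protease and phosphatase inhibitors.

3. Blot phosphorylated and total BCR-ABL. Divide the first signal by the second, and express each ratio relative to parental. This is the comparison your claim rests on. Avoid using phospho-ERK or phospho-AKT as a shortcut, since in the ALK1903 case both remain on with the target off.

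4. If the washed cells are near parental, carry on with your counts and your intended wording.

5. If they are low, harvest the second set at 48 hours and blot again. Describe the killing as occurring in imatinib-free medium, with BCR-ABL phosphorylation still low at dosing.

6. To pursue independence after a low result, a reasonable first attempt is a washout time course, for example on days 0, 1, 3, 7 and 15. At the earliest recovery, test your drug with and without imatinib, and compare imatinib sensitivity with that of parental cells.

If the recovered cells have lost their tolerance, report that experiment as one on resensitised cells. If they are still tolerant and your drug kills them by itself, write that it works without concurrent BCR-ABL inhibition.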